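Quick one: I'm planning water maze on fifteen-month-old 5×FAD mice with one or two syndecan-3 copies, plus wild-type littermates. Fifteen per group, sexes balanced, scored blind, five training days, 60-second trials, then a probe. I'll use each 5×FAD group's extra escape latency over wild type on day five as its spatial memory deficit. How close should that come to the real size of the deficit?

The water maze was developed in healthy rats and adapted to mice that can see distant cues, swim competently and climb onto a platform. Latency measures memory only when those abilities are similar between groups, because it depends on both route length and speed.

Fifteen-month-old 5×FAD mice are unlikely to meet that condition. The line develops motor impairment from roughly nine to twelve months, with spinal axon pathology, weight loss and poorer swimming. As a rough illustration, the same four-metre route takes 20 seconds at 20 cm/s and 31 seconds at 13 cm/s. That adds 11 seconds with no memory difference, a substantial part of any plausible gap. Altered anxiety, floating or wall-hugging could add more, and syndecan-3 dosage could affect these or body condition, so the bias need not match between the two 5×FAD groups. Littermates and blind scoring do not remove it.

Vision also matters if the colony has an SJL contribution, since the recessive Pde6b rd1 allele can blind mice of any experimental genotype. This is not a concern on a congenic C57BL/6J background. Separately, the 60-second limit compresses differences when many animals fail. That works against the motor bias, but cannot be relied on to cancel it and may conceal a syndecan-3 effect.

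The extra day-five latency will probably overstate the spatial memory deficit, potentially by a large fraction, and should be reported as impaired task performance. Swim speed, floating, wall-hugging and timeouts should be recorded, with visible-platform trials and rd1 genotyping where relevant. Memory is better judged from path efficiency, speed-corrected search error and probe proximity to the platform site. If the 5×FAD mice also struggle with the visible platform, the maze cannot isolate their memory deficit, and a younger cohort or a less physically demanding task will be needed.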